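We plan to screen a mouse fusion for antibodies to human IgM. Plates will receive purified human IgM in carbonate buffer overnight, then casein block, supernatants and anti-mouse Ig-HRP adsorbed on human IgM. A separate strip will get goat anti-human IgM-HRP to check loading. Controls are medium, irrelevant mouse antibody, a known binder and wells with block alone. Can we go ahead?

Whenever the target is itself an immunoglobulin, I look for a reagent that might mistake the test antibody for it. If such a reagent is fixed to the plate, it can retain antibodies regardless of what they recognise. Anti-human IgM capture serum can do this to mouse IgM even after adsorption on mouse Ig, probably through similar μ chains, so that anti-mouse Ig scores IgM secretors as hits.

That requires the antiserum to be in the well with the supernatant. Your antigen sits directly on the plastic, and your goat antibody is confined to another strip, so it cannot catch any mouse IgM.

Yes, run it as written. Keep the anti-mouse Ig conjugate, pick wells that stand clearly above your negative controls, and take both IgG and IgM binders forward to ordinary confirmation and subcloning.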